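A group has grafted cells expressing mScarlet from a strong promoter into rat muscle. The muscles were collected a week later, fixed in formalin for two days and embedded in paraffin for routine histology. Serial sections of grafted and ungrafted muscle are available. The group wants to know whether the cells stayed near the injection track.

Dewax, rehydrate, mount with DAPI and image before trying antibodies. To see why, let a cell's original brightness be B and the fraction surviving processing be f. The cell shows when f × B clearly exceeds the variation in background, judged from ungrafted muscle at identical exposure. A large B can therefore offset a small f, making two days of staining unnecessary. Heat retrieval may erase that remainder.

However, f is unknown and can approach zero. Abundant mScarlet and TagGFP2 can survive in mouse lung, but other results differ between labs. Check your muscle by immunostaining an adjacent section containing known graft, and stain whenever signal is faint or missing.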